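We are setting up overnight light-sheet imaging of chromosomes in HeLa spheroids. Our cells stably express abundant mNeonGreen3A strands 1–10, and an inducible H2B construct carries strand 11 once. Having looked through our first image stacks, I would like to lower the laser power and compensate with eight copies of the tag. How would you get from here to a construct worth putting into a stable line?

Redesign the strand first, because eight native copies waste most of their potential, apparently by sticking together. Remove the closing aspartate and both methionines throughout, preserving the spacers. Prepare four candidates by giving each repeat one or two new terminal aspartates, with position 12 either unchanged or switched to tyrosine. Transiently express them as eight-copy H2B fusions next to the native eight-copy fusion, since testing individual strands can miss the fault. Choose by brightness relative to a reference from the same transcript, and reject any array that aggregates when strongly expressed.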